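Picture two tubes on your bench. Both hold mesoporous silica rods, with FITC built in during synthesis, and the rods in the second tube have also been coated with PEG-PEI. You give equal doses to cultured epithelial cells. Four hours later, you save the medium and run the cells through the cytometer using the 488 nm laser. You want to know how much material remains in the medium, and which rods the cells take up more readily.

First ask whether a rod from each tube gives the same light. You might reason that a positive coating repels protons and brightens fluorescein. In fact, expect something like five to twenty times less light. PEI may trap protons near the dye, though both the mechanism and the range remain uncertain.

So check. Give bare rods the same incubation and washes, match the silica concentrations, and read at one gain. Coated minus blank, divided by bare minus blank, is your relative brightness.

For the medium, get the dye out of the silica. Add sodium hydroxide to one molar and rock overnight. Do the same to blanks and two sets of standards, one from each dosing suspension, made in that medium. Excite at 490 nanometres, read at 520, subtract the blank and divide by that formulation's slope.

Can you now correct the cytometry with your brightness factor? You cannot, because pH inside cells changes brightness again. If the dimmer rods give brighter cells, that supports greater uptake, but only qualitatively. Confirm it with a pH-insensitive label.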